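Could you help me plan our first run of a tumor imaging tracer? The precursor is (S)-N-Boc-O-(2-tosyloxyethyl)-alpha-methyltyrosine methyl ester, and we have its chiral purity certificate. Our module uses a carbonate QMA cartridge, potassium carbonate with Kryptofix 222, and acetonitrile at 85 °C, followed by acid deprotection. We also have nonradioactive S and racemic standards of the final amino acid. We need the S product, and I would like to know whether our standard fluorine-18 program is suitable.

Your standard program is a suitable starting point. Amino acid esters lose their configuration during hot labeling when base removes a proton from the alpha carbon, and ordinary N-Boc methyl esters are especially vulnerable. Your precursor has a methyl group in place of that proton. Its stereocenter cannot enolize, so configuration gives you no reason to change the protecting groups or the eluent.

1. Prepare the QMA cartridge according to your usual procedure. Load the target water and record the trapped activity and the time.
2. Elute into the reactor with your normal potassium carbonate and Kryptofix 222 solution.
3. Dry the fluoride azeotropically with acetonitrile under inert gas, since residual water suppresses substitution.
4. Add your usual precursor charge in anhydrous acetonitrile and heat at 85 °C for the programmed time. Check incorporation by radio-TLC, and adjust time or temperature in later runs according to conversion and decomposition.
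5. Remove the solvent and carry out the acid deprotection. Confirm by radio-HPLC that both protecting groups are gone. A methyl ester next to a fully substituted carbon can hydrolyze slowly, so allow longer if the ester persists.
6. Cool and neutralize the mixture, purify it by semipreparative HPLC, and formulate the product through a sterile filter.
7. Confirm identity by coinjection with the S standard. Complete your normal tests, including radiochemical purity, molar activity, pH, residual solvents, and residual Kryptofix.
8. Document enantiomeric purity as you would for any new chiral tracer. Show that the racemate resolves on your chiral column, then calculate enantiomeric excess as 100 × (S − R)/(S + R) from the product peak areas.

Expect the product to match the enantiomeric purity of the precursor. Your development time is best spent on fluoride drying, incorporation, and complete ester hydrolysis.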